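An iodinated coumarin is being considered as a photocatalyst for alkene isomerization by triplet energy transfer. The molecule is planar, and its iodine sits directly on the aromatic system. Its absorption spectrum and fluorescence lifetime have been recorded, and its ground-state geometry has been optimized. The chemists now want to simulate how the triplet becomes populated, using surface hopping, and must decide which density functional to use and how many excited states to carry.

Spin–orbit coupling on iodine connects perpendicular p orbitals. Two ππ* states use the same out-of-plane orbital, so their coupling V is tiny. An excitation from iodine's in-plane lone pair (nπ*) supplies the perpendicular one.

Perturbation theory gives a mixing weight of about (V/ΔE)² across a gap ΔE. For illustration, 3 cm⁻¹ across 1,600 cm⁻¹ gives roughly 0.000004, whereas 800 cm⁻¹ across 16,000 cm⁻¹ (2 eV) gives 0.0025. Distant states can therefore dominate the mixing.

The lone pair overlaps little with π*, making this a charge-transfer excitation. Functionals with little exact exchange, including B3LYP, can underestimate it by over 1 eV, an error invisible in the bright band.

It follows that the benchmark must reach these states. Compute ADC(2) singlets and triplets through the iodine nπ* and lowest C–I σ* excitations, and match each functional's states by character. Discard functionals that put either kind much too low, even if they fit S1 best. Then propagate with the strong partners included.

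Mixing weights are not rates, and evidence beyond BODIPY is lacking, so verify the coumarin's gaps and couplings at relaxed and bent geometries, including any carbonyl nπ* state.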